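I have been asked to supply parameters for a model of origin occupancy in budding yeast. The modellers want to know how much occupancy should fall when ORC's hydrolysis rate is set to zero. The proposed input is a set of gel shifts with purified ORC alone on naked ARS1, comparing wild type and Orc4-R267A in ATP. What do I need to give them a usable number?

I need to suppress hydrolysis while preserving binding. The mutant fails there, because it loses ATP's roughly sevenfold stimulation of the shift. Its value would build a false hydrolysis requirement into the model.

I will measure shifted/(shifted + free) for the single-ORC band at subsaturating wild-type ORC, then divide the ATPγS value by the ATP value from the same gel. I expect about one. This approach cannot isolate ORC in reactions containing Cdc6 or Mcm2–7, whose hydrolysis ATPγS also inhibits. I will give the modellers the wild-type ratio, for ORC alone.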